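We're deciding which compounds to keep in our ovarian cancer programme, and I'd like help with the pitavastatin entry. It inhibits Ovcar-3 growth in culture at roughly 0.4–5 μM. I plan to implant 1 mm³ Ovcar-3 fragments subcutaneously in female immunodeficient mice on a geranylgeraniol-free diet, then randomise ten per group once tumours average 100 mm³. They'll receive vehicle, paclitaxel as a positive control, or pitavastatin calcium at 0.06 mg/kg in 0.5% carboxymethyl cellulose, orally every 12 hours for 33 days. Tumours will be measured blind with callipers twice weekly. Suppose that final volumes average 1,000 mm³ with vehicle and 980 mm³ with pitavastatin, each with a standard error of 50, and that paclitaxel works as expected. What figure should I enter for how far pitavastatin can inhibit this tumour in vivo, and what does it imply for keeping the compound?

The measured inhibition is 2%, with a 95% interval of roughly −13% to 17%. Suppose that this led to dropping a compound that actually works. Paclitaxel shows that the tumours can respond, and the diet removes a known source of rescue, but neither shows that enough pitavastatin reached the tumour.

The dose is the weak step. At 0.06 mg/kg, it resembles a human cholesterol-lowering dose copied per kilogram, with no allowance for faster clearance in mice. It amounts to about 0.14 μmol of pitavastatin per kilogram. Even complete absorption and even distribution, with no elimination, would give roughly 0.14 μM per dose, below the bottom of the active range in culture. Real exposure should be much lower, because the liver takes up the drug, plasma proteins bind most of the remainder, and levels fall between doses. Free tumour concentrations probably fall short by two orders of magnitude or more, whereas killing requires sustained inhibition. A null result is therefore expected even if the tumour is sensitive.

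No figure for achievable inhibition can be entered from this experiment. The entry should read "no detectable effect at 0.06 mg/kg twice daily; exposure probably inadequate; in vivo potential undetermined", and it gives no grounds for dropping the compound. Before implanting, run a tolerability and exposure pilot reaching tens of mg/kg every 12 hours, measuring plasma and tumour drug levels and a marker such as unprenylated Rap1A. Then test efficacy at a tolerated dose that engages the target. Whether patients could tolerate comparable exposure remains a separate condition for keeping it.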